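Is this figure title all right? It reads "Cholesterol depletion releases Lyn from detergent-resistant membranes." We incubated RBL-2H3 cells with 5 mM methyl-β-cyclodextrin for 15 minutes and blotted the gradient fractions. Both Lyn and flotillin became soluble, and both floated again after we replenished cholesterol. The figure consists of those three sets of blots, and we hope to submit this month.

For now, write "Lyn flotation is cyclodextrin-sensitive and restored by cholesterol loading." Your blots don't identify what was extracted. Phosphatidylcholine and sphingolipids can decline without a detectable cholesterol decline, and loading may still rescue, so adding a cholesterol kit won't settle it.

Not every lab sees this. Check by submitting membranes from each condition for quantitative mass spectrometry of all three classes, expressed relative to protein. Your original title gains support if cholesterol is the only one depleted and replenishment brings both it and Lyn back to control levels.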